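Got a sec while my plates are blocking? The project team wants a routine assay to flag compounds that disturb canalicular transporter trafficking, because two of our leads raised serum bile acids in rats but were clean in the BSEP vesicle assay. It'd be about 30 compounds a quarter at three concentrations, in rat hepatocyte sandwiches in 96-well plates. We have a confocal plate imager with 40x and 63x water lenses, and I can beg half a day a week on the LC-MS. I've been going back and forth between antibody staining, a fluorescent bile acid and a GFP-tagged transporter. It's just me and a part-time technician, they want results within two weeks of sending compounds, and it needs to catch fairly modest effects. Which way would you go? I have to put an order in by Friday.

I'd go with the fluorescent bile acid, imaged live, and confirm hits by LC-MS. Modest internalization is hard to score with antibodies, and GFP brings variable expression and its own trafficking artefacts.

Order tauro-nor-THCA-24-DBD, deuterated taurocholate, and estradiol-17β-glucuronide as a retrieval control. I'd skip cholyl-lysyl-fluorescein because it leans heavily on Mrp2.

On day four, treat for about one hour and 24 hours, with four wells per concentration. Start with 5 to 10 µM probe for 15 to 20 minutes, wash, and image nine fields per well at 40x and 37 °C. Stagger loading to keep timing even. Score canalicular relative to cellular signal against same-plate vehicle, plus total signal, canalicular area and viability.

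Run your two leads first, on three hepatocyte preps, alongside taurocholate accumulation with and without calcium. That tests sensitivity and reveals reduced uptake, which matters because Ntcp inhibition could also explain your rats. If imaging misses effects that LC-MS catches, screen by LC-MS at the top nontoxic concentration only, to fit your slot.

Reduced efflux could also mean an inhibitory metabolite, so stain confirmed hits for Bsep and ZO-1 before calling it trafficking.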